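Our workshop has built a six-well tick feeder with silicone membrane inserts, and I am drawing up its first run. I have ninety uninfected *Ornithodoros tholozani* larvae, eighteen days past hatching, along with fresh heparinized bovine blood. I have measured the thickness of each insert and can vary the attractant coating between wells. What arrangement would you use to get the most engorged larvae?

Most people would start with the thinnest insert and add host odour. However, these larvae appear too small to feed readily across a membrane, and odour cannot change that. Let them engorge while immersed instead.

Yours are within the usable age range of 14–32 days. Drop five into 100 µL of your blood in a microcentrifuge tube and hold it at 35°C overnight. Follow with three phosphate-buffered saline washes, drying on tissue, and individual housing with ventilation. The gain over membranes has not been quantified, so confirm feeding and moulting in a few tubes first.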